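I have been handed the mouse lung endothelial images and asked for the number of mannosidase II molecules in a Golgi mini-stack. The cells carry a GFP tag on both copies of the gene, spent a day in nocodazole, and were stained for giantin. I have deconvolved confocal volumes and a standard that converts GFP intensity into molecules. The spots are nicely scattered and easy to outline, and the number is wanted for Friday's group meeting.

I should divide each cell's summed molecules by its total mini-stacks, estimated from spot lengths. Averaging over spots would assume that each is one stack, yet in human endothelial cells about half appear to be stable pairs. With equal content per stack, that would put my answer about 1.5-fold too high. A median could land in either population, so it won't rescue me.

I'll outline spots on giantin, leave touching pairs joined, and measure each long axis, L. Each spot gets n = max(1, round(L/l)) stacks, starting with a single-stack length l of 0.6 μm. Then I'll convert background-subtracted GFP to molecules and calculate Σ molecules / Σ n over those same spots.

Findings on pairing differ between labs, and these are mouse cells, so I need to measure and report my own paired fraction. Spots scored as two should be about twice as bright as singles, and singles alone should give a similar answer. If not, I'll report the classes separately. I'll also vary l and the threshold, and request electron microscopy to confirm the unit length and pairing.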